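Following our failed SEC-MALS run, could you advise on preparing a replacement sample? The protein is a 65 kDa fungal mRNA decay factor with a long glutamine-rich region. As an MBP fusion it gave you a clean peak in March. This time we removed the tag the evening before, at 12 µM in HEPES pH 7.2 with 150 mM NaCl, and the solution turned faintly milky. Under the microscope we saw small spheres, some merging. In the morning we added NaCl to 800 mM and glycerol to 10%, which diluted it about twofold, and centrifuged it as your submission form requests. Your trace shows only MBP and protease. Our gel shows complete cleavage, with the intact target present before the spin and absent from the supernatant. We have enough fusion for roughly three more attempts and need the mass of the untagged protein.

I'd cleave with arginine present, after a small screen, and inject the same day. The merging spheres indicate that the protein phase separated once MBP was removed, and your gel shows that the spin then pelleted it. Some fungal decay factors form condensates that resist salt and glycerol but dissolve in arginine, which may compete for contacts that salt leaves intact. They can form below 1 µM, so modest dilution is unlikely to help, and they become harder to dissolve overnight.

Your protein may differ, so spend part of one attempt on 10 to 20 µL cleavages at your intended injection concentration. Compare 0, 100, 250, 500 and 750 mM pH-adjusted arginine in HEPES pH 7.5 with 150 mM NaCl, alongside 500 mM NaCl alone, all present before the protease, and try pH 8 if that is further from the protein's pI. Allow one to two hours at room temperature, adding extra protease because these additives can slow it. Inspect under the microscope, spin, and compare total and supernatant on a gel, both then and a few hours later. If cleavage stalls, add the arginine afterwards, within an hour of droplets appearing. Also add 800 mM salt to fresh droplets. If they dissolve, ageing was the problem and early salt should do.

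Scale up the lowest additive concentration giving nearly complete recovery and keep it in the running buffer too, or droplets can form again. Book time for us to equilibrate the column. Around 100 µL at 0.3 to 0.5 mg/mL of target (5 to 8 µM) is usually enough. Avoid concentrating after cleavage, and confirm that the target is in the supernatant before submitting. If it turns milky, hold off on the spin and add more arginine promptly. MBP, at about 42 kDa, could overlap the target peak, so check the March trace and remove it with amylose resin if separation looks marginal. Arginine can weaken native oligomers, so compare the oligomeric state with the fusion's, ideally at two arginine concentrations.

If nothing stays soluble at those concentrations, use mass photometry on a freshly cleaved sample, diluted to 10 to 50 nM just before recording, with any residual arginine matched in the blank and calibrants. It needs very little material, although weak oligomers may dissociate. If you only need the chain's mass rather than its oligomeric state, denaturing intact mass spectrometry is simpler.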